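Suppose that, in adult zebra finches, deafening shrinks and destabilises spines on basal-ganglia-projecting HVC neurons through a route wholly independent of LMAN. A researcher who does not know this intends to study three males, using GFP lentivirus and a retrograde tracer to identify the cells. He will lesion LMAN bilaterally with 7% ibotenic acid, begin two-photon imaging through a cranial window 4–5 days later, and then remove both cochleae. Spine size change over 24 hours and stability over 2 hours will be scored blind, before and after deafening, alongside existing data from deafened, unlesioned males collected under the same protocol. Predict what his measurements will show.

Since the route bypasses LMAN, the lesion could change the outcome only through a side effect. The one I would consider first is spread of ibotenic acid into Area X, which these neurons innervate, or into MMAN, which projects to HVC. Ibotenic acid largely spares passing axons, however, and a well-placed injection should leave most of both nuclei intact. Masking the effect would take substantial collateral damage, which is unlikely and would be visible histologically.

Recent surgery could also unsettle the spines, but it would have to shrink or destabilise them so much that deafening could add little. That is unlikely several days after a lesion millimetres from HVC, and his pre-deafening measurements would reveal it.

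I expect him to see roughly steady spine size and normal stability before cochlear removal. Afterwards, spines on the basal-ganglia-projecting cells should shrink over 24-hour comparisons, beginning within the first few days, and their 2-hour stability should fall, much as in the unlesioned deafened males. His birds' songs may stay largely intact, because deafening-induced song degradation depends on LMAN, but that would not protect the spines. He should conclude that LMAN is unnecessary for these changes, although three birds could not exclude a small contribution.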